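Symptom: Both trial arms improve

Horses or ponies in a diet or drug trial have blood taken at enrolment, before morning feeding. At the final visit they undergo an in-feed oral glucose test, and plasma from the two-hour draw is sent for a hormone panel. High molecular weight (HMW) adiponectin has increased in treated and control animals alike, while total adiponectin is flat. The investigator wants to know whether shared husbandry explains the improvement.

Suspect the glucose meal first. It can raise HMW adiponectin by some 20–50% in two hours with little movement in the total, so these visits are not comparable.

To repair the dataset, verify each draw time against feeding, then assay stored pre-meal plasma from the final visit or resample at rest. Failing that, state that treatment and sampling effects cannot be separated. Avoid a blanket correction, since some animals do not respond. Subtracting the control change may also leave bias if the arms differ in makeup, because mares, ponies and lighter animals tend to rise more.

To confirm the cause, calculate two-hour minus pre-meal concentration for each animal on the same day. Run a Wilcoxon signed-rank test on those differences and set their size against the supposed improvement.

To prevent a recurrence, remove hay and concentrates at least three hours before every visit. Take adiponectin with baseline insulin and glucose immediately before the meal, and reserve the second draw for insulin and glucose.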